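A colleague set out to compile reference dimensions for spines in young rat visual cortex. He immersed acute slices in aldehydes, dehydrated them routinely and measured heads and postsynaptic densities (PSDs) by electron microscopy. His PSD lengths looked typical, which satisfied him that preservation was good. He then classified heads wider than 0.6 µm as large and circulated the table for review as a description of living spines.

Calibrate heads and PSDs separately against high-pressure-frozen tissue before assigning size classes. Normal PSDs cannot vouch for the heads, because immersion fixation and dehydration can take nearly a fifth off head diameter while leaving PSD size alone.

As a first estimate, apply ×1.22 to head diameter, ×1.81 to head volume and ×1 to PSDs. A 0.52 µm head becomes 0.63 µm and changes class. Rescaling the entire table would make PSD areas about half again too large.

Those numbers are tentative values for young mouse cortex, and not every laboratory sees the effect, so verify it in these rats. Process part of each animal's tissue as before, and promptly freeze and freeze-substitute the rest, keeping layer, resin and orientation alike. Outline around 300 random profiles per treatment. Choose the head-area multiplier k giving the lowest χ² between distributions, then multiply diameters by √k. Examine curved PSD lengths separately. Confirm agreement between rats and across all sizes, especially the upper tail, and report the classes before and after adjustment.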